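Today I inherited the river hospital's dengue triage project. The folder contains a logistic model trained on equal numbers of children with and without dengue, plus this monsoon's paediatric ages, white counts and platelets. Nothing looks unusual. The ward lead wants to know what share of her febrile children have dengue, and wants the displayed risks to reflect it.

What could actually tell me that share? Averaged scores will gravitate towards one half. Iterative re-estimation or confusion-matrix inversion could do worse, since slightly lower platelets in other local fevers would masquerade as extra dengue. I can't detect that from this folder.

I need verified diagnoses before adjusting anything. I'll seek representative laboratory records from this monsoon, or else have 100 randomly picked children tested, accepting roughly ±10 points. With balanced training, I just add ln(positives/negatives) to the intercept. Until that is done and checked on other diagnosed children, I'll label the risks uncalibrated.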